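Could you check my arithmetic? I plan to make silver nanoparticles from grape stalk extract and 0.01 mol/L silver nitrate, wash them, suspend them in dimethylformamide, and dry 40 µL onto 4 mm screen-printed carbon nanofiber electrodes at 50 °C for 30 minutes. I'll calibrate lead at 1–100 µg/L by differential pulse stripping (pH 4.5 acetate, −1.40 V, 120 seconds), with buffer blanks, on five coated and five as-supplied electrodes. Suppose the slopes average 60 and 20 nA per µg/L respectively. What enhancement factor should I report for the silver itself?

The arithmetic gives 60/20 = 3, but assigning that ratio to silver assumes that silver is the only difference between the electrodes. Suppose the calibrations are linear, the blanks clean and the five electrodes consistent, yet the attribution proves wrong. The responsible step would have to change sensitivity without producing a lead signal, and affect only the coated group. Exposure to warm dimethylformamide (DMF) fits both conditions.

Screen-printed carbon is held together by a polymer binder, and DMF swells or dissolves many such binders. It also disperses carbon nanofibers well. It can therefore uncover carbon, open pores and rearrange the fiber layer, changing both the active area and electron transfer. The exposure here is substantial: 40 µL on a 4 mm disc of about 12.6 mm² is equivalent to a layer roughly 3 mm deep. DMF boils at 153 °C and evaporates slowly at 50 °C, so this amounts to a prolonged warm soak. The liquid will probably also spread onto the insulation and neighboring electrodes.

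The solvent effect need not be extreme to matter. If DMF alone raised the slope to 30 nA per µg/L, the particles' factor would be 2, and if it reached 60, they would have added nothing. Changes on this scale are plausible for printed carbon. A gain is the likelier direction, although fiber loss could lower the response. Neither buffer blanks nor as-supplied electrodes can reveal it.

The defensible result is therefore a threefold enhancement for the whole coating procedure. No factor for silver itself can be obtained from these data, and 3 would probably overstate it. Five more electrodes should receive 40 µL of particle-free DMF, with identical drying and calibration. Dividing 60 by their mean slope gives the enhancement due to the nanoparticles, including their extract-derived coating.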